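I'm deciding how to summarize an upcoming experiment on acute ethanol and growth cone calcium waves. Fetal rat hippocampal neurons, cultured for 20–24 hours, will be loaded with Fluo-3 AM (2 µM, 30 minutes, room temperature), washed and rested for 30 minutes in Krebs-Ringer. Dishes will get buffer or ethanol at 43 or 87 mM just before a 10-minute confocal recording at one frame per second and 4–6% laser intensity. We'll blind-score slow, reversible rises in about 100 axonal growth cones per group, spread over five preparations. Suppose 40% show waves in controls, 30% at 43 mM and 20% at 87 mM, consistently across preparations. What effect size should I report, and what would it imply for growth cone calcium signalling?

Because each growth cone is scored as showing waves or not, the natural effect sizes are the absolute difference in proportions and their ratio to control.

Could the decline reflect injured cells? For that to explain it, the higher dose would have to disable about half of the otherwise active growth cones within minutes. Your concentrations are about 0.2% and 0.4% weight per volume, which cultured neurons generally tolerate for far longer than ten minutes. The dye loading is mild, the imaging settings are ordinary, and both are shared with controls. Injury is therefore an unlikely explanation, and a graded decline that is scored blind and repeats across five preparations can reasonably be read as altered signalling.

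For the analysis, plot each preparation's three proportions and fit a binomial mixed model that accounts for preparation and dish. Treating growth cones as independent gives rough 95% intervals for the ratio to control of 0.5 to 1.1 at 43 mM and 0.3 to 0.8 at 87 mM, though you should report the model's intervals. The concentration trend and the higher dose will carry most of the evidence, while the lower dose alone is less decisive. Your endpoint describes how many growth cones are active during the recording, so wave amplitude and frequency within active cones would be separate measurements.

Report that ethanol lowered the proportion of growth cones showing waves from 40% to 30% at 43 mM and to 20% at 87 mM. These are drops of 10 and 20 percentage points, or relative reductions of 25% and 50% (risk ratios of 0.75 and 0.50). They would imply that acute ethanol suppresses spontaneous calcium waves in axonal growth cones in a concentration-dependent way, roughly halving their incidence at the higher dose.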